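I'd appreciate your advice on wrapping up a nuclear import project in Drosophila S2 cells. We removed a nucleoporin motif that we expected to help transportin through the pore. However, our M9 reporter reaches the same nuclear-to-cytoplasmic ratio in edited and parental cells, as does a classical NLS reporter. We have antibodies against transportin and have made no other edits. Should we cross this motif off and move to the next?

Keep it on your list until you have made transportin scarce. Each molecule makes repeated trips, and the cells may have enough to fill the nucleus even if many are delayed.

First, run a transportin RNAi dose series in parental cells and find a substantial reduction that leaves M9 import normal. This calibration matters most, because the support for this approach comes mainly from one yeast peroxisomal motif.

Next, bring edited cells to the same transportin level, verified by immunoblot. Measure both reporters' nuclear-to-cytoplasmic ratios in both lines, with and without depletion. Include the strongest knockdown as a reference for failed import. An M9 gap that opens on partial depletion, with classical import intact, shows that the motif is needed when transportin is limiting. Loss of both signals points to a general defect.

Finally, stain and fractionate undepleted cells to locate transportin itself. A buildup at the envelope or in mutant nuclei would suggest trouble returning to the cytoplasm, which the knockdown alone cannot distinguish from weaker entry.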